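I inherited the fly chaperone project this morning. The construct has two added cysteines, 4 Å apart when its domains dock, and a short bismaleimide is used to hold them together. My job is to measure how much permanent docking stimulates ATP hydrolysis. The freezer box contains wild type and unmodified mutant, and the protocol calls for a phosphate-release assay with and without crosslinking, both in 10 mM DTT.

First I need to find conditions where the unmodified mutant is actually free to undock. Those cysteines could have oxidized to a disulfide, and 10 mM DTT may not open it. I should expect docked behavior from that tube. If half is locked, I could see twofold stimulation at most.

I'll make my reference by reducing some mutant, removing the reductant and crosslinking immediately. Then I'll run it beside unmodified mutant and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT. If only the unmodified mutant slows, I'll suspect a disulfide. If everything slows, DTT is interfering generally.

I want the mildest treatment that brings the unmodified-to-crosslinked ratio to its floor. I'll try 100 mM, pH 8, for 30–60 minutes at room temperature. Those conditions are untested, and the precedent is just one helicase, so I'll acid-quench an assay sample, alkylate it denatured and check by mass spectrometry.

The chosen DTT stays in both reactions to prevent reoxidation. If my assay can't tolerate it, I'll use a single-cysteine variant as baseline.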